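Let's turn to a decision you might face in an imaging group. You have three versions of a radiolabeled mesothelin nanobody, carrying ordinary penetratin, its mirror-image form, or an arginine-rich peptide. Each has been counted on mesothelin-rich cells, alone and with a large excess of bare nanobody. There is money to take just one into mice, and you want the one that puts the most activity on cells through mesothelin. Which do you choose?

Most of you would rank them by how much signal the competitor removes. Yet bare nanobody can remove penetratin conjugate from cells that have no target at all. That contribution may vary between peptides, so your winner might simply have the most displaceable background. You can't even treat the removed signal as a floor.

Before ranking, give every candidate four matched conditions: positive cells and knockout cells, each with and without competitor. Score it as the loss on positive cells minus the loss on knockout cells, carrying the errors from all four measurements.

Imagine that one candidate loses twenty percentage points on positive cells and ten on the knockout. It scores ten. A rival loses fifteen and one, and scores fourteen. Your choice has just reversed.

Check also that the two lines end up at similar levels after blocking. If the positive cells stay higher, titrate the competitor on both and treat the score as rough. The evidence here comes from a single nanobody, and the correction is unvalidated, so let your own knockout wells show how much it matters.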